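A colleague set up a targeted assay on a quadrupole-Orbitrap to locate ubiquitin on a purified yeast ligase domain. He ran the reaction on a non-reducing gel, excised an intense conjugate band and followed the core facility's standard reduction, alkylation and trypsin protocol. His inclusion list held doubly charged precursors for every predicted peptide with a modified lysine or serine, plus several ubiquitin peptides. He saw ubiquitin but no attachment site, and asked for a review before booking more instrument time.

Put the cysteine-linked diglycine peptides on the inclusion list, and prepare a fresh band without thiol reductant. A targeted run fragments only what it is told to, so his assay could not have identified a thioester. Such peptides are worth targeting because, from an intense band, enough can come through heating, electrophoresis and trypsin for routine fragmentation. The DTT in a standard reduction step, however, cleaves the bond.

For each candidate of unmodified mass M, calculate m/z = (M + 114.0429 + 1.00728z)/z. Cover cysteine, serine, threonine and lysine, and add z = 3 and 4, as the remnant brings another amine. Remove iodoacetamide from the protocol too, since even an Orbitrap cannot distinguish its double adduct from diglycine by mass.

Next, make positive controls, because support for survival is slim and may not extend to every peptide. React an E2 and its active-site serine variant with E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. Leave ATP out of matching tubes. Check heated against unheated aliquots on a gel, and use room-temperature SDS for any sample in short supply.

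Cut out the conjugates, give them all the same overnight trypsin treatment in 50 mM ammonium bicarbonate, and recover peptides in 50% acetonitrile with 5% formic acid. Add the E2 active-site peptides to the targets. A credible assignment has the correct precursor mass, site-distinguishing fragments and no signal without ATP.

Failed controls point to the preparation. Successful controls with a blank ligase result leave hydrolysis open, since prolonged mild alkali can remove ester-linked ubiquitin. He could then compare a 3-hour Arg-C Ultra and Lys-C digest at pH 5 and 37 °C on the controls, recalculating the targets, as its value for diglycine is unknown. Poorly detected peptides, extra modifications or thinly spread occupancy could also explain a blank.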